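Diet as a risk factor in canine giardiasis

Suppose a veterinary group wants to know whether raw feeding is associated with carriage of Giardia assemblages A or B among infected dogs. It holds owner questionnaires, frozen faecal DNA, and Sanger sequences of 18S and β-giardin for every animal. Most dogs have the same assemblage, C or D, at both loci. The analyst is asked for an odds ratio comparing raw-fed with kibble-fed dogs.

An odds ratio requires credible non-carriers, and these data do not yet identify any. Genotyping assays can favour different members of a mixture, and both loci used here often overlook B. Coding concordant C or D as zero puts hidden carriers among the negatives, which can weaken or otherwise distort the association.

The outcome must therefore be rebuilt first. Test every extract at glutamate dehydrogenase, regardless of diet or earlier results, and consider assemblage-specific PCRs. Since blind spots depend on primers and are not well quantified, verify coverage with known DNA mixtures.

Code a dog 1 when any locus reliably yields A or B. Code it 0 when neither appears and assays capable of finding both in mixtures have worked. All remaining dogs are undetermined, including those whose additional reactions failed.

For each diet, tabulate minimum carriage and the undetermined count. Then divide the odds of carriage (carriers over non-carriers) in raw-fed dogs by the odds in kibble-fed dogs. Dropping undetermined animals can itself introduce bias, so recalculate with them assigned each way within each diet. If the conclusion changes, the data do not settle the question.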